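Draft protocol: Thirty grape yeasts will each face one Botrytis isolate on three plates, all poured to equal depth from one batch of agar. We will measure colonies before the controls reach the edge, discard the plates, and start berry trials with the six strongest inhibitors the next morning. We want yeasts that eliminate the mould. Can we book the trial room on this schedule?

Comments: Uneven medium is unlikely to matter, given the single batch and depth. However, the booking assumes that a record of past expansion tells you what remains alive. An organism that spreads and then dies can leave a larger mark than one that waits unharmed.

Whether these yeasts do that to Botrytis needs checking, but if so, your six could all be temporary suppressors, with the killers in the bin. Book later, so that selection can rest on survival as well as inhibition.

1. Add a second Botrytis isolate, as killing may be strain-specific, and a non-antagonistic yeast to show what any neighbour does.
2. After measuring, replate equal plugs of mould from a consistent position on every plate, avoiding the yeast.
3. Once control plugs have grown well, score regrowth against them, flagging plugs that yield yeast.
4. Only then start berry trials, taking both apparent killers and the strongest reversible inhibitors.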